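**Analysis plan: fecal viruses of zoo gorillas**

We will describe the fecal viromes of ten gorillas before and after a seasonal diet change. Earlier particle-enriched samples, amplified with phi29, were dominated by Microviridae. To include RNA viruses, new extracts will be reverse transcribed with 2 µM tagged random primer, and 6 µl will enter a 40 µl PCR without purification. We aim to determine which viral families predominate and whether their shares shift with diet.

**Working expectation.** We will plan for Microviridae shares comparable to, or somewhat above, the earlier ones. In enriched human stool, this direct sequence-independent single-primer amplification (SISPA) recovers single-stranded DNA (ssDNA) viruses despite having no second-strand step. Assuming that they disappear with phi29 could leave us far too few reads for RNA viruses.

**Reagent accounting.** The upper bound on carried-over primer is initial concentration × transfer volume / PCR volume, or 2 × 6 / 40 = 0.3 µM. Reverse transcriptase may tag copies of ssDNA, with this residual primer tagging the opposite end. Although that account is untested, we will avoid introducing a cleanup or denaturation with Klenow extension midway, since either could alter recovery.

**Pilot.** Reports from different laboratories conflict, and the expectation may not transfer to gorillas. We will therefore amplify three extracts both ways, compare within animals and set sequencing depth from the fraction left after Microviridae. We will retain phi29 for genome finishing if it produces longer contigs.

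**Read assignment.** Reads will be mapped to our assemblies together with a gut virus catalog and RNA virus references. Without the latter, a low RNA share could simply reflect missing references.

**Comparisons.** We will report shares by family and genome type, then recalculate them excluding Microviridae and Caudoviricetes to uncover masked changes. Diet contrasts will use samples from the same animal prepared by the same workflow.

**Independent validation.** Aliquots will receive known quantities of single- and double-stranded control DNA before amplification. Their output read ratio divided by their input mass ratio will estimate the preference for ssDNA. We will also assay leading Microviridae and tailed phages by quantitative PCR in unamplified extract. Standard unamplified libraries will not serve as the reference because they lose ssDNA.

**Interpretation.** Dominance under both amplifications will be reported only as dominance of reads, since the two may share a bias. Any claim about abundance in feces will require support from the independent measurements.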